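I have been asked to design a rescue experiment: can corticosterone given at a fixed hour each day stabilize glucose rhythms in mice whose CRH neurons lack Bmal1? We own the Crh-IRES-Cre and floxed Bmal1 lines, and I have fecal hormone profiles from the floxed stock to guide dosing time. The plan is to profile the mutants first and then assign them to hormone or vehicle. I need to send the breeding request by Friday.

My rescue needs a real hormone defect, and Cre heterozygotes may have none, because one copy can leave paraventricular CRH neurons with BMAL1. I'll request an intercross of Crh(Cre/+); Bmal1(fl/fl) parents and select Crh(Cre/Cre) pups by assaying wild-type and knock-in alleles. To cover insertion effects, I'll add Crh(Cre/Cre); Bmal1(+/+) mice, which must be normal for me to continue. With so little evidence, and mixed results elsewhere, I won't dose anything until CRH and BMAL1 co-staining at both copy numbers confirms deletion and profiles in darkness show disrupted rhythms.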